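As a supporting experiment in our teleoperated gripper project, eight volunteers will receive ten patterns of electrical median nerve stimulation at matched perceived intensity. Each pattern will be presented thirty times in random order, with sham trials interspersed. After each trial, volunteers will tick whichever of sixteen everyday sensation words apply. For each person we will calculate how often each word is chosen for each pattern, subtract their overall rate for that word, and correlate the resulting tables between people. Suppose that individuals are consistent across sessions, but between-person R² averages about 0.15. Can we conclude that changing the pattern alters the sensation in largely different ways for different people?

My first worry with a low correlation is noise. Thirty trials give a standard error of up to about 0.09 on each proportion, which could swamp small pattern effects. But if each person's centred table reproduces well across sessions, noise can't explain most of the disagreement. Matched intensity, random order and shams also make strength, drift and guessing unlikely explanations.

What remains is that I'm correlating words and drawing a conclusion about sensations. Suppose a pattern produces exactly the same change in two people, and one calls it tingling while the other calls it buzzing. Each would be perfectly consistent, yet their effects would land in different columns and barely correlate. Does subtracting each word's overall rate rescue this? It removes a general fondness for ticking a word, but it can't move an effect from one column to another. Nerve stimulation feels unfamiliar, everyday words fit it loosely, and nothing described anchors those words to shared references. I therefore think this is quite likely to contribute, and it could produce an R² of 0.15 by itself.

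Real differences are plausible too, since electrode position and anatomy determine which fibres are recruited. The trouble is that both accounts predict the result I've been given.

I can partly separate them with the same data. For each person, I'd calculate the distances between the ten patterns' word profiles, then compare those 45 distances between people, using cross-session agreement as the ceiling. Swapping one word for another leaves these distances unchanged. High agreement would suggest a shared structure under different labels, though it wouldn't prove identical sensations. Low agreement would show that people differ even in which patterns they describe alike, which is harder to blame on vocabulary.

So I wouldn't conclude that the sensations change in largely different ways. I'd report that pattern effects on word choice are reproducible within people but weakly shared, and run the distance comparison before claiming more.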